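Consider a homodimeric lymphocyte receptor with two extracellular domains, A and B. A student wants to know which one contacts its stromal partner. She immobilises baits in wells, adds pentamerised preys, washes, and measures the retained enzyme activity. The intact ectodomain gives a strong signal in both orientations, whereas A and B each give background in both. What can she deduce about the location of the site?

Plate signal is proportional to the prey bound multiplied by the fraction surviving washing. Both factors depend on multivalent geometry as well as affinity. Splitting the receptor may disrupt its dimer, which pentamerisation need not restore. Background signal therefore cannot exclude either domain.

She needs to observe binding without washes, using surface plasmon resonance on both negative fragments. At equilibrium with monomeric partner at concentration C, association balances dissociation:

kon × C × (Rmax − R) = koff × R.

Since KD = koff / kon, it follows that R = Rmax × C / (KD + C). The number of active molecules sets Rmax, so even a partly active surface can reveal intact affinity.

She should capture A, B and the intact ectodomain in equimolar amounts, inject freshly gel-filtered partner at 0.1 to 10 times the intact KD, and fit plateaus after subtracting a tag-only reference. Specific, saturable binding with near-intact KD locates the main site. Forced dimers and two-domain models should wait for this result.

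This argument shows how plates could miss binding. The actual cause and frequency remain unestablished.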